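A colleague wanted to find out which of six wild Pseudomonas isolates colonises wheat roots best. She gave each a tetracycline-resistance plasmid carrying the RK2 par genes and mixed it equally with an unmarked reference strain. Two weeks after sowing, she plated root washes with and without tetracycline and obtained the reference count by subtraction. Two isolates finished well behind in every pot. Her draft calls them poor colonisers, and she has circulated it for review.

That conclusion is premature, because her plates count only cells that kept the plasmid. Some wild Rhizobium isolates readily shed par-stabilised vectors, including pJP2 derivatives, and she has not shown that her pseudomonads behave better. Subtraction also hands every plasmid-free cell to the reference. With a retained fraction r, an equal competitor scores r/(2−r), so half retention mimics a threefold disadvantage in every pot.

She should grow each of the six alone for about 20 generations without tetracycline, plate nonselectively, and patch at least 100 colonies onto the antibiotic. The fraction that grows is r. She should also measure it on singly inoculated wheat at two weeks, since roots may differ from broth.

If root retention is near 100%, her counts stand. Otherwise, she should identify sensitive colonies from the mixtures by strain-specific PCR or fingerprinting, because patching cannot reveal whose they are. Failing that, she can approximate each true count as the resistant count divided by the root value of r, before subtracting. Badly affected isolates need repeating with a chromosomal marker validated against the parent.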